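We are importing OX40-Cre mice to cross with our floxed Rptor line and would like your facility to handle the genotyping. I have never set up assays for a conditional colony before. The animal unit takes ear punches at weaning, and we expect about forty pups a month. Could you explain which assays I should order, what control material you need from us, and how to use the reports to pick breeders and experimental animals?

Order three assays on every pup:

1. An OX40-Cre assay that distinguishes the knock-in from the wild-type Tnfrsf4 allele. The insertion disrupts OX40, so you need to know zygosity and keep the mice heterozygous.
2. An Rptor assay that distinguishes floxed from wild-type.
3. An Rptor deleted-allele assay. OX40-Cre can recombine in the germline, and without this test a flox/deleted mouse reads as flox/flox.

Please send us the strain names, stock numbers and any supplier protocols, plus ear punches from a Cre heterozygote and from wild-type, flox/+ and flox/flox mice. We also need a deleted-allele control, for which DNA from activated CD4 cells of your first Cre-positive floxed mice will do. Pack it separately, and have the unit clean the punch between pups and match tube labels to animal IDs.

Use the reports as follows:

1. Confirm the imported mice, cross them to flox/flox, and keep Cre-positive flox/+ females, since the male germline recombines frequently.
2. Cross those to Cre-negative flox/flox males. About a quarter of the pups will be Cre-positive flox/flox, or roughly ten of your forty each month.
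3. Use these as experimental animals, with sex-matched Cre-negative flox/flox littermates as controls. Include some Cre-positive Rptor wild-type mice from a separate mating early on, to check for effects of Cre and the lost OX40 copy.
4. Exclude Cre-negative mice with any deleted band, and replace breeders that transmit deletions. Don't exclude Cre-positive mice on that band alone. OX40-Cre also recombines in epidermis and hair follicles, so their ear punches are likely to give a substantial deleted band alongside the floxed one. To check prospective breeders or doubtful calls for inherited deletion, send us sorted blood B cells, which should be unrecombined.

Breeding from Cre-positive flox/flox females would raise your yield to half, but establish their health first. OX40-Cre also deletes in Tregs, which need Raptor, so watch for weight loss, dermatitis and enlarged nodes. Skin disease could also come from Raptor loss in keratinocytes.

Finally, ear genotypes don't show how efficiently T cells have deleted. In your first cohort, check Raptor protein or phospho-S6 in sorted, activated CD4 cells. If you plan skin readouts, test sorted keratinocytes too, as floxed alleles differ in sensitivity. If they have deleted, use your mice as marrow or T cell donors for Cre-negative hosts.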